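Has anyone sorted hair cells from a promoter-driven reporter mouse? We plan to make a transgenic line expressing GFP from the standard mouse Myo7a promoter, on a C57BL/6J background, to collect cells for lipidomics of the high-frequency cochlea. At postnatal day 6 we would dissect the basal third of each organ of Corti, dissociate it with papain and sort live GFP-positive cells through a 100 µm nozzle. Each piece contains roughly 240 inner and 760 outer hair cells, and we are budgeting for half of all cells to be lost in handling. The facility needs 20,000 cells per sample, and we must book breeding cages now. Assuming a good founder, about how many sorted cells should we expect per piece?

Each piece holds about 1,000 hair cells, so losing half gives 500, and a sample would take 40 pieces from 20 pups. That arithmetic assumes that the transgene labels every hair cell, which is tempting because myosin VIIa antibodies do.

Suppose you had a good founder and a clean dissociation, yet collected far fewer. Papain damage and sorting losses are already in your budget, and a 100 µm nozzle is reasonable for these cells. The age-related hearing loss of C57BL/6J comes much later than day 6. Silencing at the insertion site is what founder selection should remove. The remaining explanation is that the promoter fragment does not reproduce the whole gene's expression.

That is a serious possibility here. Myo7a has alternative start sites that produce different isoforms, and the usual antibodies see them together. A standard promoter construct represents the canonical start, without necessarily including the regulatory sequence that serves the other. My understanding is that the canonical form is strong in inner hair cells throughout the cochlea, whereas in outer hair cells it declines from apex to base, where the alternative form takes a larger share. You are collecting precisely the region where I would expect outer hair cells to be dim or negative, and a founder with a bright apex would not reveal that.

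The dependable pool is then the 240 inner hair cells, giving about 120 after handling, plus whichever outer hair cells clear the gate. At that yield, 20,000 cells takes about 167 pieces, or 84 transgenic pups, and twice as many births from a hemizygous by wild-type cross. The lipid profile would also mainly describe inner hair cells, although they are only a quarter of the population you meant to sample.

I would book cages on about 120 sorted cells per piece, mostly inner hair cells. Before expanding the colony fully, compare native GFP with myosin VIIa staining in day 6 basal whole mounts from the first litters. I am fairly confident that the yield will fall well short of 500, but less sure how many dim outer hair cells you will recover.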